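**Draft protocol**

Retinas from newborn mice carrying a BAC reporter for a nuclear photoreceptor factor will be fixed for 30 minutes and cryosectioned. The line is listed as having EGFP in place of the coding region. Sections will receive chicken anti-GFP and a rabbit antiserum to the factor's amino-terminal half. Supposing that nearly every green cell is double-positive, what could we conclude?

**Comments**

Both readouts could depend on one molecule. Wherever tests share a route to a false answer, their agreement inspires more confidence than it earns. In yeast, bursting, drug sensitivity and stress signalling all seem to indicate a weak cell wall, yet trapped glycerol can produce all three while the wall is actually reinforced.

Here the common source would be the reporter protein. If both antibodies bind it, overlap will approach 100% even in cells that never make the factor, so that result alone would not establish fidelity. Despite its listing, the construct may retain native codons in frame with EGFP, and this antiserum targets the end most likely to remain. Add these steps.

1. Compare single confocal planes from transgenic and nontransgenic pups. Cytoplasmic staining that follows EGFP suggests reporter detection.
2. Amplify from the 5′ untranslated region into EGFP, sequence and translate the product, and compare it with the immunogen.
3. Express any fusion in cultured cells and stain them, with plain EGFP as a control.
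4. If the fusion stains, discard the overlap. Score an independent photoreceptor marker against EGFP in transgenics and against the factor in age-matched nontransgenics.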